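Proteins in a complex have densely interconnected partners, while metabolic enzymes are sparsely linked. Disease genes cluster in particular functions, so comparing them with random genes usually exaggerates how special their connections are. Analysts therefore add controls matched for function.

An ion-conductance microscope measures height with a hovering pipette, which comes closer to strongly charged surfaces. A weakly charged film on such a surface looks too thick, even after averaging scans at opposite voltages. In both cases, the number partly reports a property that nobody meant to compare.

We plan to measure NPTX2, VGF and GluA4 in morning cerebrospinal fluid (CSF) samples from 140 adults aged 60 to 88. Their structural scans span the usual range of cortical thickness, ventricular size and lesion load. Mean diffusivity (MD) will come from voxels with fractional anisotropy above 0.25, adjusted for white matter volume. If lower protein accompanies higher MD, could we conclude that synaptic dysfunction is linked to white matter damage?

These participants also differ in something that can enter the measurements directly, and whoever has more of it will seem more affected. Ventricular size corresponds to gene function or surface charge, except that it may act twice. Larger ventricles may dilute proteins and also put more CSF, with roughly four times the diffusivity, into white matter voxels. That would give the expected negative slope without any synaptic link.

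Such an association can survive both the anisotropy threshold and adjustment for white matter volume. Before interpreting it:

1. Regress total ventricular volume on intracranial volume, and keep the standardized residual, V.
2. For each protein and region, fit the model with and without V in the same participants.
3. Report both coefficients with confidence intervals.
4. If the coefficient holds, report independence from ventricular size. If it shrinks substantially, report that the association cannot be separated from ventricular enlargement, which also reflects real degeneration.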